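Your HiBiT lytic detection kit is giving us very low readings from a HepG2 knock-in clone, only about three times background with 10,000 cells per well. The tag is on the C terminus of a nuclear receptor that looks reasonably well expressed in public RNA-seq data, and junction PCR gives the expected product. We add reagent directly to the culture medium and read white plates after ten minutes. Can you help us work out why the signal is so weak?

My best bet is that there is little tagged protein present. Many nuclear receptors turn over quickly, public RNA data may not reflect your HepG2 stock, and you may have tagged only one allele. Adding reagent to medium and reading white plates at ten minutes is fine.

First, compare 10,000, 30,000 and 100,000 cells in PBS against matched parental cells. Add an equal volume of fresh, room temperature reagent (LgBiT 1:100, substrate 1:50) and shake for several minutes, since HepG2 clumps can lyse poorly. Read without a filter for one second per well. Alongside, spike HiBiT Control Protein into PBS, medium and parental lysate.

If the control is weak everywhere, replace the reagent and check reader settings. If it is weak only in medium, or medium raises the background, switch to PBS before lysis.

If the control is bright, sequence the edited allele, because junction PCR can miss a small frameshift or retained stop codon. Check that the main HepG2 isoform includes your tagged exon, too. With a correct edit, a rise after four hours in 10 µM MG132 suggests rapid turnover. If it is still unexplained, compare clone and parent with an antibody against the receptor itself, or RT-qPCR as a proxy, since HiBiT cannot show whether expression was always low or fell with editing.

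A low signal that scales with cell number may only need more cells. Otherwise, test other clones or tag the N terminus, since a tag near the receptor's helix 12 can disturb stability and function.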